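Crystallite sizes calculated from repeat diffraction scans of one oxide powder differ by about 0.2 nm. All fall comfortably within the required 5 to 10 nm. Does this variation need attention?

No. A difference of 0.2 nm is only 2 to 4% at these sizes, which is ordinary scatter from counting noise, background choice and peak fitting. It is also smaller than the uncertainty of a diffraction size estimate itself, and every result meets your requirement.

Report the mean to about the nearest nanometre, note the method, and keep the same scan and fitting settings for later batches so that they stay comparable.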